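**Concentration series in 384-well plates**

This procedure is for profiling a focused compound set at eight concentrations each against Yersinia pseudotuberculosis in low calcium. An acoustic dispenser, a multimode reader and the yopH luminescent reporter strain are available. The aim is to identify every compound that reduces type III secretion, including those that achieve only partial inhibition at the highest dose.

The usual practice is to fit luminescence curves and check secretion wherever a curve falls. However, this reporter can stay flat through a 30–50% loss of secretion, so a partial inhibitor can look inactive at all eight doses.

1. Assign every compound to the YopM–β-lactamase secretion assay. Filtering by luminescence first would restore the blind spot.
2. Pregrow the fusion strain at 26 °C in low calcium. Dispense 25 µl onto each dose, including 50 µM, and onto matched DMSO wells, which define full secretion.
3. Hold at 37 °C for two hours to induce secretion.
4. Centrifuge for five minutes and transfer 10 µl of supernatant, so that enzyme inside cells stays behind.
5. Add 10 µl of 500 µg/ml nitrocefin and read at 490 nm after 30 minutes. The colour reports exported enzyme.
6. Set the cutoff from replicate noise, because demanding a large drop would reject partial inhibitors again.
7. Rule out toxicity and β-lactamase inhibition, since both imitate a hit.
8. Examine several secreted proteins on gels, as inhibition differs among them, and advance the confirmed compounds.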